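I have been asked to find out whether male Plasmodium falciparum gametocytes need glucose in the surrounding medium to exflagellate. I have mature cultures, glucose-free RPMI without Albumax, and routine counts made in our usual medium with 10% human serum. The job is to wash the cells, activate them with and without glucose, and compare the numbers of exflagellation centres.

My first thought is to omit serum, since 10% brings roughly 500 µM glucose and would conceal any requirement. But serum-free exflagellation is erratic even with ample glucose, so I would lose my dependable positive control. I will instead keep 0.1% human serum in every wash and both activation media. That adds about 5 µM glucose, against a half-maximal requirement near 100 µM, and should allow full exflagellation with added glucose and none without. The evidence covers one strain, so I will check both arms with our serum in three independent cultures.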